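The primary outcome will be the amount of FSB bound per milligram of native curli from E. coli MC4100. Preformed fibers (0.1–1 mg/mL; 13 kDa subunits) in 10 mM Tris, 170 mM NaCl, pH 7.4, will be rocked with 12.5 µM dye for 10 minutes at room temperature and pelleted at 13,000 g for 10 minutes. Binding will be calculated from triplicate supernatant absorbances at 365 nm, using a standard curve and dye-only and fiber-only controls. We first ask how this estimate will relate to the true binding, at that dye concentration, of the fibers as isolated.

I am measuring dye that disappears from solution, so I need that loss to reflect binding to unchanged fibers. My first question is whether FSB could reshape the curli and create or destroy sites. The subunit concentration is roughly 8–77 µM, giving about 1.6 to 0.16 dye molecules per subunit. That is enough for substantial occupancy, but mature curli resist even SDS and usually need treatment such as strong formic acid to depolymerize. Appreciable remodeling in ten minutes with micromolar dye in neutral saline seems unlikely.

Next I consider the separation. Small fragments remaining in the supernatant would carry bound dye and lower the estimate. However, isolated curli form large aggregates that should sediment well at 13,000 g, and the fiber-only control reveals residual scattering. The dye-only control accounts for precipitation and tube losses. Liquid trapped in the pellet does not alter the supernatant concentration, and there is no wash to strip bound dye.

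I also need to distinguish added dye from free dye. Each milliliter contains 12.5 nmol, so uptake cannot exceed 125 nmol/mg at 0.1 mg/mL or 12.5 nmol/mg at 1 mg/mL. Binding per milligram may therefore fall as fiber concentration rises, but that is real depletion rather than measurement error.

I expect the estimate to closely match the true binding of the fibers as isolated under these conditions, with no substantial systematic bias. Subtracting the blank-corrected supernatant concentration from the dye-only value, both in µM, and dividing by fiber concentration in mg/mL gives nmol/mg. I would report each value with its fiber and remaining free dye concentrations, since it need not represent saturation capacity.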